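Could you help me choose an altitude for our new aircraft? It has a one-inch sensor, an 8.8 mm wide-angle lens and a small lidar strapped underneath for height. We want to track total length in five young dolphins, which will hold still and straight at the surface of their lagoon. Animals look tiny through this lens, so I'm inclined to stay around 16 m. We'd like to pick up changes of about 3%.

Give the aircraft a morning over a dummy before committing. Staying low can cost precision: with a 25 mm lens on Micro Four Thirds, posed dolphins measure more consistently from 40–50 m than from 16 m, presumably because height errors are proportionally smaller there. Your wider lens covers much more water per picture, however, and its best altitude could be different.

1. Float a rigid, dolphin-length board of accurately known size in the lagoon.
2. Calibrate the lens, and correct the lidar ranges for aircraft tilt.
3. Photograph the board from 16, 30 and 45 m, establishing a fresh hover about ten times at each.
4. Have your regular measurer convert each image: length = pixels × pixel size × vertical height ÷ focal length.
5. For each altitude, calculate the standard deviation and the average departure from the true length. You want both comfortably below the 3% change you're after.

Then monitor the five dolphins from the altitude with the lowest standard deviation among those whose bias you can accept.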